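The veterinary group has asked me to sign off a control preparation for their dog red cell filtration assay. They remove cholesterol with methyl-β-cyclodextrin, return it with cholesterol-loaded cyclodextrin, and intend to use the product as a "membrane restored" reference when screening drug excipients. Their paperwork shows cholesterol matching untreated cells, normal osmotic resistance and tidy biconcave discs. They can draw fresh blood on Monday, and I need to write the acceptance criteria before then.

What catches my eye is that this cholesterol has been taken out and put back, and nothing in the paperwork shows where it went. Red cells can regain their full content while cholesterol-enriched rim domains stay missing and filterability stays low. Osmotic resistance can recover regardless, and the disc shape survives domain loss, so all three checks could approve a faulty reference.

The evidence is thin, covers one regimen at room temperature, and may not transfer to dogs. I must first see rim domains in untreated dog cells and see depletion remove them. This is my plan.

1. I'll split each dog's blood into untreated, depleted and reloaded portions on the day, because refrigerated storage erases domains.
2. I'll assay lipid extracts of washed cells to confirm removal and return without overshoot.
3. I'll dilute mCherry-D4, a non-lytic cholesterol probe, in medium with 1 mg/mL albumin and spin out aggregates at 20,000 g for 10 minutes. Filipin would distort the cells.
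4. I'll label live suspensions at 0.55 µM for 25 minutes at 20 °C and wash gently.
5. I'll allow four minutes on poly-L-lysine, change the medium, allow four minutes of spreading and take confocal images at once. Timing and temperature must match throughout, as both alter domains.
6. I'll identify central domains in a second attached aliquot using 0.75 µM BODIPY-sphingomyelin for 15 minutes.
7. I'll count rim and central domains per visible face, since the probe can bind even without domains. Unspread cells in uncoated chambers will give me a check on position, though I can't exclude an effect of the probe itself.

Acceptance will require content, counts and rim fraction (rim domains over all domains) to match the same dog's untreated cells. With no validated threshold available, I'll derive margins from untreated replicates first. A batch that recovers only content and central domains will be described that way, and I won't sign it off as "membrane restored".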